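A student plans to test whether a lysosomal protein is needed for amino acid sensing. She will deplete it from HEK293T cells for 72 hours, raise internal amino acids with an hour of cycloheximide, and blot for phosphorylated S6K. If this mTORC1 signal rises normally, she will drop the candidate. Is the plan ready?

Her stimulus is an inhibitor, and an inhibitor that alters a second input can produce the expected signal for another reason. In DNA replication, mirin protects reversed forks from digestion but may also encourage their formation, so their recovery doesn't prove that they were being digested.

Here the second input is GATOR1, which restrains mTORC1. Weakening it might bypass a broken sensor, leading her to discard a real one.

Cycloheximide rapidly depletes the GATOR1 subunit NPRL2, whose tagged, overexpressed form has a half-life of roughly 15 minutes. Whether that drives activation is unsettled, so the signal cannot be read purely as amino acid sensing. She should instead starve control and depleted cells of amino acids for 50 minutes, return normal concentrations for 10, and compare each with its mock-treated starved partner.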